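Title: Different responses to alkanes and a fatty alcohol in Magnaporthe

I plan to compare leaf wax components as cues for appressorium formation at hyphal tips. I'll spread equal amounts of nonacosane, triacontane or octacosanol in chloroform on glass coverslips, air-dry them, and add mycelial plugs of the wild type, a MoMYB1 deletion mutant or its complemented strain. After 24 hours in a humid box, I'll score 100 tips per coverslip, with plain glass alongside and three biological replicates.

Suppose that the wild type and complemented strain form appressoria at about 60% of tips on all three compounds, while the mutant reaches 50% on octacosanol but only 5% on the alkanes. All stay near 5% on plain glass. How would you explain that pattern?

Picture a hypha leaving your plug. Over the first few hours it crosses onto the coverslip, attaches and samples the surface. Given a suitable cue, it stops extending, swells and melanizes. An appressorium persists once made, so it will still be there to score at 24 hours. Hunger and contact with a hard surface are also present on plain glass, where they yield only 5%.

Might the tip be responding to chloroform? A thin film evaporates within minutes, before the fungus arrives, and any trace left in the wax keeps escaping. To explain your result, a residue would have to raise formation from 5% to 60%. Yet the mutant meets the same solvent on all three coatings and responds to only one, so the difference follows the compound. A chloroform-only coverslip would formally check this, but I would expect it to look like plain glass.

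The tip also feels the coating's physical properties. Alkanes offer an almost purely nonpolar surface, whereas octacosanol adds a hydroxyl group and may pack and wet differently. The mutant could therefore be failing to grip or sense a hydrophobic surface, rather than failing to recognize alkane molecules. That is plausible and limits how precisely you can name the defect, but it still leaves a selective loss of response. General sickness fits poorly, since the same mutant reaches 50% on octacosanol.

I would conclude that hyphal tips respond to alkanes and to the fatty alcohol through at least partly separate routes that converge on appressorium formation. MoMYB1 is needed for the alkane response, as complementation confirms, but is largely dispensable for the octacosanol response and for building the appressorium itself. As a transcription factor, it most likely controls the expression of a surface, sensing or signalling component that the alkane route requires.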